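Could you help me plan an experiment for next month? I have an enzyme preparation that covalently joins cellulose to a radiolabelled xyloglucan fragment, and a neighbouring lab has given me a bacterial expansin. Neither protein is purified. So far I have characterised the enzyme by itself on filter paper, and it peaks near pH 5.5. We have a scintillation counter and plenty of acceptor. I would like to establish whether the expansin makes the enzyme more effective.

An expansin's contribution depends on pH, and it can be undetectable exactly where the enzyme is fastest. With hetero-trans-β-glucanase, which also peaks at 5.5, EXLX1 offers little at that value, most at 4.5 and an intermediate benefit at 6–6.8. Build pH into your very first comparison.

1. Use pH 4.5, 5.5, 6.0 and 6.8, adding your physiological value if necessary. At each, run at least triplicates with and without expansin. Check scaled-up mock mixtures with a meter, because protein stocks alter pH.
2. Prepare both untreated paper and paper pretreated with 6 M NaOH and washed.
3. Wet 20 mg of paper with 20 µL containing 0.4 µg expansin, or matched buffer. Add 10 µL containing enzyme, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).
4. Incubate at 22°C. Choose the enzyme dose and duration from a pilot extending to 24 hours, so that incorporation is measurable and linear at every pH.
5. Stop with formic acid. Wash in 6 M NaOH for 12 hours at 20°C and then one hour at 100°C, using alkali-resistant vessels and face protection. Rinse overnight in running water, dry and count.
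6. Subtract inactivated-enzyme blanks. Give the ratio and difference of rates at each pH, because a weak baseline makes a small gain look large.
7. At a pH that responds, check that stimulation increases across 0, 0.4 and 0.8 µg expansin and that expansin alone makes no product. It should persist in 16.7 mg/mL BSA, which argues against mere blocking of enzyme adsorption. It should disappear with soluble xyloglucan or mixed-linkage glucan if cellulose accessibility is responsible.

The evidence behind this advice covers just one unpurified protein pair, so your best pH may differ. A positive result would also leave open whether the proteins cooperate in living walls.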